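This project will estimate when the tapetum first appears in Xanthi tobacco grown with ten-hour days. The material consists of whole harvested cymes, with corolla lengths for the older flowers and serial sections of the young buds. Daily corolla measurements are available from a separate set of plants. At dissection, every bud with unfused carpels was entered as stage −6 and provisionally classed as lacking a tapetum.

The provisional anther classes rest entirely on unfused carpels, which can persist for roughly two days after the inner tapetum appears under short days. We will therefore rescore each sectioned bud separately for fusion, inner tapetum and outer tapetum, and measure its pistil. Buds with conflicting stage assignments will be retained.

To estimate ages, we will confirm that successive corollas grow at similar exponential rates and choose a reference length R within that phase. Each monitored corolla reaches R at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where lengths L1 and L2 bracket R at times t1 and t2. Intervals between successive flowers, called plastochrons, will be averaged by position.

Each harvested cyme will receive the index n + ln(Ln/R)/ln(Ln/Lnext), where flower n is the youngest exceeding R, Ln is its length, and Lnext is the next flower's length. We will convert index differences into days and subtract successive plastochrons to age younger buds.

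Plots of each score against age and pistil length will locate tapetum onset. Ages may be uncertain by about a day, and the timing will apply only to our conditions.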